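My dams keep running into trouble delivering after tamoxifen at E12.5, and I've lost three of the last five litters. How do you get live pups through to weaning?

The most dependable fix is a planned cesarean with fostering, because tamoxifen at this stage often disrupts labor.

1. Mate CD-1 or Swiss Webster fosters one to two days ahead of your experimental dams, setting up spares.
2. Use the lowest tamoxifen dose that labels adequately, often 1 to 2 mg once by gavage. Give progesterone alongside at half the tamoxifen dose to reduce pregnancy loss, but avoid it near term, when it delays labor.
3. Check dams from E18.5, and deliver by about E19.5 if they haven't littered, adjusting for your strain. A straining or distressed dam needs immediate attention.
4. Euthanize by cervical dislocation, if your protocol allows, since anesthetics depress the pups. Free them within a couple of minutes, clear their noses and mouths, and rub gently on a 37°C pad until they're pink and breathing steadily.
5. Roll them in the foster's bedding and replace most of her litter, keeping six to eight in total. Coat color will identify yours.
6. Look for milk spots after four to six hours, then disturb them as little as possible.

If you find resorbed or long-dead fetuses, the problem is toxicity, so halve the dose. A sensitive reporter such as Ai14 helps you get away with less, and outbred dams usually cope better if background isn't critical.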